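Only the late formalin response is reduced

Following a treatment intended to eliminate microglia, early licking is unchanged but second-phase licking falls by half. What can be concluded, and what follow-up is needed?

You can conclude that the treatment reduces tonic formalin behaviour while leaving the acute response apparently intact. That fits a microglial contribution to central sensitisation, but does not establish one, because the second phase also depends on continuing afferent input and paw inflammation. A normal first phase argues against gross motor impairment, although it can miss milder sickness or sedation.

The main alternative is loss of peripheral macrophages, which can produce the same pattern, and CSF1R inhibitors and CX3CR1-based ablation both affect them. Count Iba1-positive cells in the lumbar dorsal horn, DRG and paw skin at the time of testing, and measure paw swelling. Reduced swelling would suggest a peripheral contribution, though normal swelling would not exclude the DRG.

If you used CX3CR1-CreER:iDTR mice, waiting three weeks after tamoxifen spares monocytes and paw skin macrophages, but not those in the DRG. These repopulate faster than spinal microglia, so give formalin three days after the last toxin dose. Confirm that narrow window by staining, and remember that restored numbers may not mean normal function.

Next consider side effects of depletion. Toxin-mediated ablation in particular can cause cytokine release, astrocyte activation and ataxia, so check weight, open-field activity, rotarod and GFAP staining. Controls should receive the same handling and vehicle, or both tamoxifen and toxin in Cre-negative littermates for a DTR model.

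The quickest first step is to replot your existing data in five-minute bins, because a delayed peak can look like a reduction if scoring stops early. For the repeat, I would inject 20 µl of 2% formalin in mice, or keep your original dose, and film for 60 minutes after 30 minutes of habituation. Score blind, with 0 to 5 and 10 to 60 minutes as predefined phases. Start with about 10 to 12 animals per group, refine that from your variance, include both sexes, and test the treatment by phase interaction. Perfusing at two hours gives you dorsal horn Fos and depletion counts from the same animals.

The strongest follow-up is to reproduce the effect with a more selective method, such as Tmem119-CreER-driven ablation with DRG sparing confirmed. Recovery after repopulation would add support, using a fresh cohort because formalin injures the paw. If selective depletion is substantial but has no effect, pursue the peripheral macrophages.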